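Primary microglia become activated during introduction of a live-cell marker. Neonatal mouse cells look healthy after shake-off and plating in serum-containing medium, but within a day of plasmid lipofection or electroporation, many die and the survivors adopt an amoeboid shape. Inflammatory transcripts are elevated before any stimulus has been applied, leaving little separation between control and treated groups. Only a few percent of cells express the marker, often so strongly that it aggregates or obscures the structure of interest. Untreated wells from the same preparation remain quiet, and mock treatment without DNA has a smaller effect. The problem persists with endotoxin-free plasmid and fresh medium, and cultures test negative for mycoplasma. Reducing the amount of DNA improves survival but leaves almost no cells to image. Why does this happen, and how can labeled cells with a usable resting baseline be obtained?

The likeliest cause is the plasmid itself. Microglia detect foreign DNA through cGAS-STING, AIM2 and TLR9, triggering inflammation and death even without endotoxin. Delivery injury explains the smaller mock effect, while high copy numbers in a few cells cause the aggregates.

I would switch to AAV-DJ, a standard capsid that can give low, even expression in these cultures with little activation. Plate with 10 ng/mL CSF1, add a single-stranded vector with a CBh promoter at 5 × 10^4 genomes per cell, and image two days later. Results vary between labs, so pilot threefold either side of that dose and count labeled cells.

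If labeling is poor, use lentivirus before shake-off:

1. Use purified VSV-G lentivirus with a monomeric tag and a moderate promoter such as PGK. Crude supernatant carries leftover plasmid.
2. Transduce the mixed glia around days 7 to 10, trying MOIs of 1, 3 and 10 without polybrene. Change the medium the next morning.
3. Allow five to seven days for expression and recovery with astrocyte support.
4. Shake off gently, plate in half glial conditioned medium, and image 24 to 48 hours later.

Either virus can activate microglia, so compare morphology, Tnf, Ifit1 and the LPS response with untreated cells, and choose the lowest useful dose. Ifit1 catches interferon activation in cells that look normal.

If neither works, try a capsid engineered for microglia. Purified, nucleoside-modified mRNA suits experiments needing only a few days of expression, while reporter mice avoid delivery altogether. For actin or microtubules, SiR probes at 100 nM or less may suffice, provided you check that they leave dynamics intact.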